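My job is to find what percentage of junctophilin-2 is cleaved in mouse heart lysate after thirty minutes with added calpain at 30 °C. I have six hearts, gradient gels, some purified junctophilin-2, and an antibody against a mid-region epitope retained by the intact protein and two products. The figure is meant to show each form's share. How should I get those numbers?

A share means adding different molecular species into one total. If I add up their signals, I'm assuming that each species reports itself equally well. Wherever that fails, the better-detected species takes too much of the total, and neither a linear camera nor a loading control repairs it.

Here I'd be adding intact protein to shorter products. With junctophilin-2, a mid-region antibody can show large forms strongly and short ones weakly, for unknown reasons. If mine does that, I'll report too little cleavage. The evidence is only qualitative, so there's no correction I can borrow.

Sharing an epitope doesn't ensure equal detection, even after denaturation, so I need a measurement without the antibody. I'll digest purified protein with tenfold steps of calpain from 0.01 to 10 U/ml, run each digest for both Coomassie and blotting, and identify the bands by mass spectrometry. Within both linear ranges, stain intensity divided by sequence-calculated mass gives approximate molar amount. Blot intensity divided by that amount gives each form's response factor, r.

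After checking those factors with digest spiked into denatured lysate, I'll convert each experimental intensity I to 100 × (I/r)/Σ(I/r), and label the results as percentages of the three forms tracked.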